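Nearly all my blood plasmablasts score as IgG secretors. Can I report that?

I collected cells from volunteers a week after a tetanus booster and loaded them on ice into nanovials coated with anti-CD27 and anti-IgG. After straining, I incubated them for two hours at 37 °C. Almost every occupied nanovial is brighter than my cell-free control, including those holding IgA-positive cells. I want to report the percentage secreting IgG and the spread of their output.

Not yet. Those IgA cells probably picked up their neighbors' IgG during loading, which happens even in the cold. Repeat the experiment, spiking the cells with about 25 µg/mL of unconjugated anti-IgG before they reach the nanovials. It catches the wandering antibody in solution. Wash it out after cold loading and before warming, or it will suppress true signal too. Also shorten your two hours to 30 minutes, because saturated nanovials compress the spread you want. The benefit varies, so verify against an unblocked tube that IgA cells dim and strong secretors stay bright.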